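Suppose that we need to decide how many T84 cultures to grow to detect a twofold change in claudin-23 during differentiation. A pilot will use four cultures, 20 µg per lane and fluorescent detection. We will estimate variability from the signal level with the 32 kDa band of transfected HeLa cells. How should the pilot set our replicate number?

The calculation depends on signal admitted solely for matching a reference. Such filters can exclude a real class completely, however abundant it is. In clone tracking, strict sequence matching can delete the largest clone, possibly because its DNA differs from the reference genome.

Our reference is the HeLa band, whereas native T84 claudin-23 runs near 130 kDa, probably as an SDS-stable oligomer. The pilot would measure background scatter, and no number of replicates would recover the protein.

Because transfected cells do not establish the endogenous position, identify the band first. Image whole lanes over 15–250 kDa, including two independent knockdowns and a non-silencing control at matched differentiation. Measure the bands that both knockdowns reduce, and calculate the replicate number from their variation between cultures.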